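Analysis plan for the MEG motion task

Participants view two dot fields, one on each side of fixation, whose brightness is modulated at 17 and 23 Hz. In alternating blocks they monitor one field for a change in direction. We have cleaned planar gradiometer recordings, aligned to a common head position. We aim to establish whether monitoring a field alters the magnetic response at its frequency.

Each field is lateralized, so its response should peak contralaterally, yet its attention effect could lie ipsilaterally. The strongest sensors could miss it, even if chosen with conditions pooled. Because the location is uncertain, we will test attended-minus-unattended evoked power at all combined gradiometer pairs. We will threshold paired t-values at p < .05 and sum same-signed neighbours into clusters. Each absolute sum will be compared with the largest absolute sums from 1,000 random sign flips of participants' whole maps, correcting for two frequencies. Difference maps will appear beside response maps.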